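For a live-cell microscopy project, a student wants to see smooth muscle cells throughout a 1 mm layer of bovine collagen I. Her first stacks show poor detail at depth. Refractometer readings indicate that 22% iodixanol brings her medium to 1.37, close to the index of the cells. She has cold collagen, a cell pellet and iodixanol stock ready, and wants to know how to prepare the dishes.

**1. Why does the usual approach of mixing everything and warming it fail?**

Iodixanol keeps collagen from forming fibrils. Even 3% can prevent gelation, although removing it restores that ability.

**2. What should she do instead?**

She should set the collagen and cells without it at 37°C for 30–60 minutes, then equilibrate and image in isotonic 22% iodixanol medium, changed two or three times. Soaking is unvalidated, so she should tilt-test a spare soaked gel.

**3. What if iodixanol must be present from the start?**

She needs covalent crosslinking, such as light-cured norbornene-modified collagen with thiolated gelatin.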